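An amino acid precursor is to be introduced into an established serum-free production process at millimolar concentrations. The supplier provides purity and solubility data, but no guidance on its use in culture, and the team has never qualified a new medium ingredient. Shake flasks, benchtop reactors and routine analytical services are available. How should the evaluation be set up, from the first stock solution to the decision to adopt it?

Work in stages through stock stability, flask dose response and reactor confirmation, with acceptance criteria agreed beforehand. Define the benefit sought, such as a more concentrated feed, and the limits for growth, titer and product quality from historical variation.

Prepare a stock in water at 20 to 50 times the working concentration, comfortably below its solubility limit and corrected for salt form and water content. Bring it near culture pH if solubility allows, filter at 0.2 µm, and assay recovery. Hold stock and supplemented medium at 4°C and culture temperature for their intended use periods, following concentration, pH, osmolality, color and precipitation. If the precursor is a branched-chain keto acid, also assay riboflavin against unsupplemented medium before setting hold times, since these acids can speed its breakdown. Request endotoxin, origin and trace metal data, because at millimolar doses minor iron, copper or manganese contamination can alter growth or glycosylation.

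In triplicate flasks, test roughly 0.5, 1, 2 and 4 times the intended dose against the current process and a salt-matched control. If the precursor replaces an amino acid, include 50% and 100% molar replacement, plus a control lacking both to demonstrate that it is used. Follow growth, viability, titer, glucose, lactate, ammonium, amino acids and the precursor itself, with cell-free flasks to separate uptake from decay. An early lag suggests slow conversion, which often makes partial replacement or use in the feed alone the better choice.

Take the best one or two conditions into benchtop reactors for at least three full-length runs each, with concurrent controls. Compare the relevant quality attributes, typically glycans, charge variants and aggregates, and use peptide mapping to look for adducts or misincorporation. Confirm that purification clears residual precursor, and test three supplier lots if possible. Use in the seed train also calls for a passaging study.

Adopt the ingredient if the benefit repeats across lots, quality remains within limits, and dosing errors of about 20% are tolerated. Involve quality and regulatory colleagues early, since the material specification, supplier qualification and change control can take longer than the experiments.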